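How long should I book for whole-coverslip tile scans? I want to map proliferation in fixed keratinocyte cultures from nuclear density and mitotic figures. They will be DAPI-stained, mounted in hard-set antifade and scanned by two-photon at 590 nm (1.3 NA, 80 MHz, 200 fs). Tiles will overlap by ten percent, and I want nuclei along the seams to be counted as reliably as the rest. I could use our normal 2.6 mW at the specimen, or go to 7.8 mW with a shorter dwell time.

Your booking depends on the power, and the power depends on how much the twice-scanned seams fade. If seam nuclei drop below your detection threshold, the map will show a false grid of low density.

For that preparation and setup, three times the power gives roughly three to nine times the fading rate, provided you stay within 2.5–10.5 mW. Plan on the top figure. Cubing the ratio to get 27 exaggerates the risk and might cost you hours for nothing.

Rate alone won't tell you what happens at the seams, since the brighter scan is also shorter. Compare the loss for the same photon harvest. Outside your survey area, record a quick 2.6 mW reference of six new fields, then bleach three at each setting until the decline is clear. Use identical gain and keep every pixel below the detector's ceiling. For each nucleus, plot the share of signal left against its running total of background-subtracted counts divided by its reference brightness.

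If 7.8 mW retains at least as much signal with no structural damage, shorten the dwell to match your normal counts, time one tile including the stage move, and book from that. If it fails either test, book the longer session at 2.6 mW.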